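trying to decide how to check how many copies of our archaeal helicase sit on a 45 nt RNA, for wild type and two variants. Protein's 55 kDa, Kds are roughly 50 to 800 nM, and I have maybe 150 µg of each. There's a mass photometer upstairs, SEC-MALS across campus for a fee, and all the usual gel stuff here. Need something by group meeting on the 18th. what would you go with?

I'd use the mass photometer. It needs only a few micrograms and easily resolves 55 kDa steps, though the RNA's 15 kDa is marginal.

The catch is that you measure at 10 to 50 nM, where weaker complexes fall apart. Mix 1 µM RNA with 2 and 6 µM protein, dilute just before reading, and run each protein alone to spot RNA-independent oligomers. If complexes dissociate, crosslink first with 0.05% glutaraldehyde for five minutes in HEPES and quench with Tris, treating controls identically.

Back it up with a native gel using 5 µM RNA and 0.5 to 6 protein equivalents, which takes about 25 µg each in 5 µL reactions. Inactive protein will inflate that ratio.

I'd skip SEC-MALS, since one run could take most of a prep and still lose the weak complex.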